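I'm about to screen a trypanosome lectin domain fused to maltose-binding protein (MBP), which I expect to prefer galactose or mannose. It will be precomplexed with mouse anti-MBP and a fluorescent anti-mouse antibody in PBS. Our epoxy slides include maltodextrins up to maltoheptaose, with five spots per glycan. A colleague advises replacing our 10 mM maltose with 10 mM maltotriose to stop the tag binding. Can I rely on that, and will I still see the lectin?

Yes. In your format, 10 mM maltotriose during binding, with competitor also in the washes, removes all visible MBP signals. Maltose at the same concentration removes most but leaves some on maltotriose and longer maltodextrins, where they look like lectin hits. A trypanosome lectin domain still binds galactose- and mannose-containing glycans in maltotriose, so it suits the specificity you expect. Recognition of glucose or α-glucans could be inhibited, and asking about that would take MBP-free protein without competitor.

Here is how I would run it:

1. Make up PBS at pH 7.4 with 0.1% BSA and 10 mM maltotriose.
2. Incubate the fusion and both antibodies in it on ice for 15 minutes, then load the array.
3. Include competitor in every wash. You can use 1 mM maltotriose, though the ideal wash has not been worked out.
4. Alongside, probe with equimolar MBP and the same antibodies, with and without maltotriose. Maltodextrins should show only without it, and any that show in both should be excluded.
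5. Report the glycans that are positive in all five spots and negative with blocked MBP.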